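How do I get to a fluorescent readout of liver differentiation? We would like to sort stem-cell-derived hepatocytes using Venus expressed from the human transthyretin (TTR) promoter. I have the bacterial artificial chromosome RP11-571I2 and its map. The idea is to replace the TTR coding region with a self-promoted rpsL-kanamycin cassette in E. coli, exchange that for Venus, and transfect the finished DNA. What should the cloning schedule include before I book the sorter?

**Best answer:** Your schedule hangs on getting a stable cassette intermediate, so design that cassette to run opposite to TTR. In RP11-571I2 this yields stable bacterial clones, and the natural choice of following the gene fails. Why it does so has not been pinned down.

Call the 50 sense-strand bases before the start codon U and the 50 after the stop codon D. Reading the cassette from promoter to kanamycin end, order these primers, written 5′ to 3′:

- The forward primer is U plus the reverse complement of the cassette's last 24 bases.
- The reverse primer is the reverse complement of D plus the cassette's first 24 bases.

Electroporate the product into recombination-induced cells, select with kanamycin and chloramphenicol, and test both junctions by PCR. Retransform into DH10B, regrow, and confirm the pulsed-field digest and streptomycin sensitivity.

Next, restore recombination functions and introduce Venus in TTR's own direction, selecting with streptomycin and chloramphenicol. Retransform, digest again, and sequence the insert and junctions. Start differentiations and book the sorter once that clone passes.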